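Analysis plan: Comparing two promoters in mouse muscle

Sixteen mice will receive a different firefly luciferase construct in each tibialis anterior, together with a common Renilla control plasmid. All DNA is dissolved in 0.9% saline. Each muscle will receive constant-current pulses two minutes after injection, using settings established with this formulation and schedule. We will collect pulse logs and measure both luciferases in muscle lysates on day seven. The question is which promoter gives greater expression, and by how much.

A pause before pulsing forfeits field strength when a nonionic carrier such as sucrose is being used to lower muscle conductance, because that reduction wears off within minutes. Our carrier is saline, so there is no such reduction to preserve. The current was also chosen for the interval we will use. We will retain the two-minute schedule and carry out an ordinary paired analysis.

1. We will randomize which leg receives each promoter, balancing side and treatment order. Injection volume, molar plasmid dose, electrodes and pulse settings will be identical, and the person assaying the lysates will be blinded.
2. Before unblinding, we will review the procedure records. A muscle will be excluded only for a documented failure, such as visible leakage or failure to deliver the set current. Its partner will also leave the paired analysis, and all exclusions will be reported.
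3. We will subtract background measured in untransfected muscle lysate and confirm that both signals lie within the assay's linear range. Samples above that range will be diluted and read again.
4. For each muscle, we will divide firefly activity by Renilla activity to account for variation in delivery, then take the natural logarithm.
5. For each mouse, we will calculate d = ln(ratio for promoter A) − ln(ratio for promoter B). The animal is the unit of analysis because its two legs are not independent.
6. We will report exp(mean d) as the fold difference. Its 95% confidence interval will be exp(mean d ± t × s/√n), where s is the standard deviation of the differences, n is the number of complete pairs, and t is the critical value with n − 1 degrees of freedom.
7. We will plot every pair and apply a two-sided paired t test to the log ratios. We will also repeat the comparison with firefly activity per milligram of protein to check that the control plasmid is not driving the conclusion.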